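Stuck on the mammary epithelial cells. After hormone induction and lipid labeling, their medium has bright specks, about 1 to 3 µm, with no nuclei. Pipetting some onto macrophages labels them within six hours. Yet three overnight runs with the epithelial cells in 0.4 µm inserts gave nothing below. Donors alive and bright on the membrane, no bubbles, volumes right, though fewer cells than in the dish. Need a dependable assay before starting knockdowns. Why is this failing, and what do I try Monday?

Your pores are probably too small. Those specks are likely milk fat globules or large vesicles, and 1 to 3 µm particles won't cross 0.4 µm pores. Globules also float and are secreted apically, away from the membrane. Lower donor numbers may contribute.

On Monday, use fresh dish-conditioned medium:

- Remove cells at 300 g for 5 minutes, keeping any floating layer, and check for nuclei. Harder spins or freezing can remove or damage large carriers.
- Give macrophages unfiltered medium, 0.45 µm filtrate, or medium from a cell-free, dye-treated, washed well for six hours. Losing activity on filtration implicates the specks, provided albumin-bound probe alone passes the filter without sticking.
- Test medium from above an insert too. If it's inactive, increase donor numbers and check induction.

For knockdowns, use direct transfer of unfiltered medium normalized to donor number and brightness. Even 3 µm inserts may deliver floating globules poorly.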